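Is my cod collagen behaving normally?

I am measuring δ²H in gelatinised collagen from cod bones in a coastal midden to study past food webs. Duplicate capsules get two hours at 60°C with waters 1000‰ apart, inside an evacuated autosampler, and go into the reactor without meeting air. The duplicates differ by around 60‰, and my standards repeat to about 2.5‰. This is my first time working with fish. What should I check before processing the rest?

Such differences arise because a small share of collagen's hydrogen swaps with the vapour, while the remainder keeps its original composition. That share is f = aliquot difference/(α × water difference), where α describes fractionation between exchangeable hydrogen and water. Taking α = 1, you have 6%, which is ordinary for bone collagen equilibrated online under your conditions. Roughly 5–10% is expected, fish included.

You will see 17–25% quoted, which would predict a difference near 200‰ and make your run look like a failure. However, those estimates were mainly obtained offline, where samples can re-adsorb water. That explanation is unproven, but the figures are a poor benchmark for your instrument, even scaled down for mild conditions.

Since your standards behave, carry on without hunting for leaks or extending the exposure. Inspect vapour delivery if f approaches zero, and look for residual moisture or contamination if it is well above 11%. Not every lab finds such low fractions, so repeat a few extracts on another day, and correct each fish with its own f.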